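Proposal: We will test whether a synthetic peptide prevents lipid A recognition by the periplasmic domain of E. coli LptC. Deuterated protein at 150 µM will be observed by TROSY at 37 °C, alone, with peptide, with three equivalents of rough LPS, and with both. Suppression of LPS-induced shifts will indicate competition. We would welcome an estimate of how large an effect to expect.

Review: A competition experiment can only remove a signal that is there to begin with, and this one relies on a poorly dispersible ligand to create it. The response to such a ligand reflects the small portion within the protein's reach, however generous the stated ratio.

The effect could therefore be zero. Rough LPS can leave the spectra of E. coli transport proteins unchanged, including in detergent. An effective peptide would then have nothing to suppress and might be abandoned as inactive.

I recommend establishing the reference response with purified smooth LPS. Although the question concerns only lipid A, the attached O-antigen helps distribute it through the buffer. Titrate without detergent from about 0.1 mg/mL, following peak heights as well as positions. Some unrelated proteins suffer domain-wide signal loss at 0.2–0.5 mg/mL, probably from association with LPS micelles, and that would undermine a readout based on shifts. If heights are maintained, go to about 0.8 mg/mL, or towards 2 mg/mL if the response is faint.

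Even then, the authors should plan for small shifts, with a threshold perhaps near 0.02 ppm, and no saturation. Only one serotype supports that expectation, so they should confirm a reproducible cluster with their own preparation, and then run the four conditions using that fixed dose.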